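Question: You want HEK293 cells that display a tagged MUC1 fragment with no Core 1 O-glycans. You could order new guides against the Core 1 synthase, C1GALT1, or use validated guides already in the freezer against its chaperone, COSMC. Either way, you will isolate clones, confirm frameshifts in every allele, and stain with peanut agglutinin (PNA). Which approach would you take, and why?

Model answer: The second approach removes one means of reaching an outcome and assumes that it is the only one. Wherever a cell has another, the outcome can survive a flawless deletion. Yeast mothers deprived of mitochondrial fission still hold protein aggregates back from their buds, because their mitochondria form nets that concentrate the aggregates instead.

Here the outcome is a working synthase, and the alternative would be another chaperone. Human cells happen to have a candidate in COSMC2, a homolog long taken for a pseudogene, which appears to support C1GALT1 at low efficiency. A complete COSMC knockout can consequently show weak PNA staining that probably reflects true Core 1. Anyone trusting the frameshifts would discount this signal and certify the fragment as free of a glycan that it might carry.

I would therefore target C1GALT1, since no chaperone can rescue a missing enzyme. I would verify the clones by flow cytometry after neuraminidase treatment, which uncovers Core 1 hidden by sialic acid, alongside wild-type, no-lectin and sugar-competition controls. If obliged to use the freezer guides, I would knock out COSMC2 as well and confirm that the residual staining was lost.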